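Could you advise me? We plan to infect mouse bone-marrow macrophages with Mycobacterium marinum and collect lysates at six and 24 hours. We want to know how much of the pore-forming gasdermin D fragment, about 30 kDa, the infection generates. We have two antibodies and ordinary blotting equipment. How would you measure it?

You would be recognising a product by its mobility, after a treatment that may generate other products. Anything that runs alongside and triggers the same detector gets added to the total. Plant engineers meet this when an enzyme meant to boost taxadiene raises a native compound with nearly the same retention time and the same main ions, faking a gain.

Your infection could similarly create a second fragment and exaggerate activation. In mycobacteria-infected human THP-1 cells, two antibodies can both detect a pair of bands near 30 kDa, of which only the upper matches the pore-forming fragment. For mouse cells this is only a suspicion, so check it.

Make a reference from your own macrophages with LPS followed by nigericin. The THP-1 recipe, 100 ng/mL for four hours and then 20 µM for 30 minutes, is a starting point. Run it next to infected and uninfected lysates on a 12% Bis-Tris gel, with a long run and short exposure. Measure only the band that migrates with the reference, wherever that falls.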